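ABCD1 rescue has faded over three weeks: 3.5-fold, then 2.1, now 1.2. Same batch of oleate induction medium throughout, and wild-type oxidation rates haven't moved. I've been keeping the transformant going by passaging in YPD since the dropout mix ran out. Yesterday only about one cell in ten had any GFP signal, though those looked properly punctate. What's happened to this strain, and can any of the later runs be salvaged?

Your culture has almost certainly lost the plasmid. YPD provides no selection, so plasmid-free cells accumulate with every passage. The numbers fit: if only a tenth of the cells still give 3.5-fold rescue, you'd expect about 1.25-fold overall.

- To confirm it, plate about 200 cells on YPD and replica-plate onto selective medium. Expect roughly one colony in ten to grow. If most grow, suspect a rearranged or silenced insert and retransform with verified plasmid.
- To recover, streak from an early glycerol stock or retransform. Reselecting the current culture is a fallback, but it has had three weeks to pick up other changes.
- Until the dropout mix arrives, use 0.67% yeast nitrogen base without amino acids, 2% glucose and just the supplements your strain needs, leaving out the one you select with.
- For future runs, freeze three transformants, keep selection up to the oleate induction, and count the GFP-positive fraction at harvest.

The later runs can't be used to quantify rescue. Correcting for the GFP-positive fraction would magnify the noise, and yesterday's count says little about earlier cultures. Keep the wild-type data, record why you excluded the rest, and repeat with fresh transformants. Treat the 3.5-fold result as provisional too, since it may be an underestimate if those cells had already been passaged in YPD.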